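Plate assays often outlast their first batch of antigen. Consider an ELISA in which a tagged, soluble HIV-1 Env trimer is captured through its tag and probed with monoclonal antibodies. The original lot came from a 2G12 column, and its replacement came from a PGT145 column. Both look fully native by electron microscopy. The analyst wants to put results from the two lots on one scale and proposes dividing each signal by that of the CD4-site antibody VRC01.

This division works only if both lots bind VRC01 equally, which cannot be assumed. Env is a mixture of differently glycosylated molecules, and those retained through the apex can also differ far from it. PGT145 purification can reduce both CD4-site and V3-glycan binding while leaving the trimer's appearance unchanged. A reduced VRC01 signal would inflate every ratio calculated from it.

Compare the purifications directly instead.

1. Pass portions of a single harvest over each column, treating 2G12 as the less selective reference, and finish both with the same size exclusion step.
2. Load equal amounts of trimer and verify capture independently of any Env epitope.
3. Titrate antibodies to the apex, V3 glycans, CD4 site, interface, fusion peptide and gp41, and compare the curves without dividing by any of them.
4. Examine differences by surface plasmon resonance, since a washed plate confounds lower occupancy with faster dissociation.

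The direction of these shifts is known from only one genotype, so establish it locally. If the preparations differ, keep their results separate and adopt the column that preserves the epitopes being assayed.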